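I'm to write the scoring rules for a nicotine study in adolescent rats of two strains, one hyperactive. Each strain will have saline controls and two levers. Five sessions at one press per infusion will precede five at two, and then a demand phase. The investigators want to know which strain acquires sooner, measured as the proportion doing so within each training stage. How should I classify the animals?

Any rule here will pass judgment at an early deadline, which lumps those who need longer with those who never will. Rats taking substantial nicotine sometimes discriminate only during escalation, so dropping them can exaggerate a strain difference in eventual acquisition.

For that to mislead, though, the claim has to concern eventual capacity. Ours concerns speed. A rat that first discriminates during demand really did not acquire during training, and that delay is what we want to measure.

I'll use the ordinary early classification. From session three, over rolling three-session windows, active presses must average at least twice inactive presses, and infusions must exceed the upper 95% confidence limit of the strain's saline mean. I'll exclude catheter failures, advance the qualifiers, and compare proportions after each training stage.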